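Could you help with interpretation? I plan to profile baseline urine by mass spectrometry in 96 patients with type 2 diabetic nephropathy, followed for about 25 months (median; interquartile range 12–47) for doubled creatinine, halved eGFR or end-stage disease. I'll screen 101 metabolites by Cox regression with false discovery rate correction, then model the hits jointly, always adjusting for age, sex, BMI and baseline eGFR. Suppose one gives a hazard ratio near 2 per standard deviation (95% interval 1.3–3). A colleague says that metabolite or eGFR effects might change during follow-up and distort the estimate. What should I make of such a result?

I start with what the instrument measures, which is ion intensity, reflecting urinary concentration and ionisation efficiency. Dilution or suppression by other urine components could mimic or mask a difference, so I would want the usual creatinine or similar normalisation. Heavy proteinuria could also accompany both an altered metabolite level and progression. That could explain part of the association, although the metabolite would still mark risk.

Next I consider your colleague's point. If the effect fades with time, Cox regression returns roughly an average over the observed event times. That might conceal a stronger early effect and a weaker late one, but a metabolite unrelated to outcome would still centre on a hazard ratio of 1. A changing eGFR effect could leave some confounding, but producing a twofold hazard would require a drastic change and a close correlation with the metabolite. Over a median of 25 months, I think that unlikely. Schoenfeld residual plots would reveal a gross departure.

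If no metabolite mattered, I would expect about five nominal hits among 101, with usually none surviving false discovery correction. Survival is therefore meaningful, although selecting and fitting in the same 96 patients tends to inflate the winner's estimate.

I would read the result as a credible association with progression, about twice the hazard per standard deviation averaged over follow-up, conditional on your covariates and the other hits. Time-varying effects are unlikely to overturn it. Expect a somewhat smaller effect in a new cohort, and adjust for albuminuria before claiming added clinical value.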